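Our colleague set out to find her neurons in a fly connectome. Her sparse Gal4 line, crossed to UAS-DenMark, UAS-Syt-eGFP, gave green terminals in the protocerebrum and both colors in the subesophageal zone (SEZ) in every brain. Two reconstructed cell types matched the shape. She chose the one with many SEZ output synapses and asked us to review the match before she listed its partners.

Choosing now could give her the wrong cell type and the wrong partners. This reporter can produce aberrant green SEZ staining with unrelated drivers, so even consistent puncta from a sparse line may not represent output. She should keep both candidates, cross the stock to flies without Gal4, and process those brains identically alongside hers. Only puncta that follow her neurons' branches and clearly exceed control signal should influence the match. The artifact is thinly documented, and controls with a blank SEZ would dismiss it.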